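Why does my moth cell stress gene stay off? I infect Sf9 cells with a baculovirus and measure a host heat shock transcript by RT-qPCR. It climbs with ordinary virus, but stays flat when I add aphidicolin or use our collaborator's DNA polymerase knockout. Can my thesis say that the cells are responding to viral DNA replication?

Pairing a drug with a knockout is customary, but both remove templates and can sharply reduce viral RNA, which might be the real trigger. Borrow a mutant that fails to replicate for another reason yet transcribes heavily, as ICP4-deficient herpes simplex virus does. Sequence all conditions, adding spike-ins to equal total RNA before ribosomal depletion, and compare viral reads divided by spike-in reads. If that mutant induces your gene while qPCR shows no genome amplification, replication is dispensable. If it fails, the answer stays confounded unless its viral RNA reaches that of an inducing infection.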